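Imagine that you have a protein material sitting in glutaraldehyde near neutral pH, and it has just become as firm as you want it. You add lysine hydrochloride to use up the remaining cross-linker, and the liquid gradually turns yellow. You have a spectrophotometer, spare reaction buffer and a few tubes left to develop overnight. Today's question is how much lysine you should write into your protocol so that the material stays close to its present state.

A quick answer from those overnight tubes would confuse how far the reaction goes with how fast it gets there. You would see the same color at all the high doses, take the biggest to be safe, and possibly pick the slowest of them.

Why? Read the label on the bottle. With each lysine comes a chloride, and salt appears to hold this reaction back. At around 15 mM glutaraldehyde in dilute phosphate, expect coloration to speed up as far as roughly 50 mM lysine and then decline, until 200 mM is slower than 20 mM.

So, above all, you measure early and at several doses. First, adjust your stock to the working pH and make replicate mixtures at 20, 50, 100, 150 and 200 mM. Use your real glutaraldehyde level, buffer, salt and temperature, and watch for pH drift.

Second, make up 50 mM with 150 mM sodium chloride. It has the amine of the modest dose and the chloride of the top one. If it slows toward the top dose, you know that salt plays a part.

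Third, follow these clear solutions at 437 nm, subtracting the baseline. Read at five-minute steps for thirty minutes, at one hour and at twenty-four hours.

Fourth, divide every reading by one number, the late absorbance where the high doses meet. That is your apparent conversion. Don't give each curve its own denominator, because a low dose may stop short.

Fifth, choose the dose that gets furthest in the time your material can stand, counting cross-linking and quenching together. Think of about seventy percent in half an hour, which is why you still wash.

Finally, try it on the material itself and confirm that firmness stops changing.

I should warn you that the evidence for 50 mM is slim, and saline, another amine or a thick gel may change the answer. Some captured aldehyde is also colorless. When timing or toxicity really matters, measure the aldehyde directly and believe that over the color.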